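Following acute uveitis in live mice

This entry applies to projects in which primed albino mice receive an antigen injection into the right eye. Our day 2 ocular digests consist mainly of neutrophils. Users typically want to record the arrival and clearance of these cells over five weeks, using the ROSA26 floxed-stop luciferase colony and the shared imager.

1. Breed the reporter to LysM-Cre. The more neutrophil-specific S100A8-Cre may show no right–left difference in live mice despite abundant neutrophils.
2. Record flux from both eyes and the scalp fur every session, because neighboring tissue glows strongly and inconsistently.
3. Report (right − left) / fur, which corrects for that day's background.
4. Pilot in intact animals, because the driver recommendation is thinly supported. Require values above baseline and sham, with timing that matches flow cytometry.
5. Call the signal myeloid and count neutrophils separately, since LysM also labels monocytes and macrophages.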